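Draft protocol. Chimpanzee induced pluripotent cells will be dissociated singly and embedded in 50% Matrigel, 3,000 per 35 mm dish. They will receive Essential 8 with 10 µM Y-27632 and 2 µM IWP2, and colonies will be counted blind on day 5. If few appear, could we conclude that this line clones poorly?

Comments. This asks much of cells in a minimal medium. A missing support can then pass for inability. Isolated mouse muscle, stretched in simple buffer, may show no rise in protein synthesis, yet responds in complete medium, possibly through better nutrition.

Here, low counts could wrongly condemn the line. Essential 8 lacks albumin, and sparsely embedded human pluripotent cells can die in it despite Y-27632. Adding albumin can bring survival to CloneR levels. The mechanism is untested and labs disagree, so for chimpanzee cells this is a suspicion.

1. Seed with 1% serum albumin plus 10 µM Y-27632, keeping IWP2.
2. Compare Y-27632 alone, albumin alone and 10% CloneR, all in triplicate.
3. Withhold judgement on the line until you have the supplemented counts.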